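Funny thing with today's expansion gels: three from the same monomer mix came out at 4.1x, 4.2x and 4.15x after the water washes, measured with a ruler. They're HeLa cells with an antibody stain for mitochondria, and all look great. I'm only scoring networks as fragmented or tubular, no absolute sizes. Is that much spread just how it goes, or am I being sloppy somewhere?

That's just how it goes, and your gels are actually very consistent. They are all within about 1% of 4.15x, which is roughly the precision of a ruler: misreading a 40 mm gel by half a millimetre would account for it. A difference that small can't turn a tubular network into a fragmented one, so go ahead and score them without any correction. Your own judgement of borderline cells will vary more than the gels do, so pick a few reference images for each category and score with the filenames blinded.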